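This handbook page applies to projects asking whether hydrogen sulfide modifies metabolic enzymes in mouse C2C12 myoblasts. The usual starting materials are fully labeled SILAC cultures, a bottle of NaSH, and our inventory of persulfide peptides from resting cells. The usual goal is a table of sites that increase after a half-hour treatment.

1. Pilot NaSH against vehicle before committing cultures. A brief pulse can raise almost no sites, even where polysulfide or prolonged slow-donor treatment raises most.
2. Include 200 μM Na₂S₄ for 30 minutes, because polysulfide modifies thiols directly and tests the assay.
3. Read flat NaSH ratios as no detectable induction only if Na₂S₄ shifts. Two flat distributions call for troubleshooting.
4. Repeat this check for each cell type and assay, because experience differs between labs. Sulfide salts can increase total persulfidation in some cells after 1 to 24 hours, and the discrepancy is unexplained.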